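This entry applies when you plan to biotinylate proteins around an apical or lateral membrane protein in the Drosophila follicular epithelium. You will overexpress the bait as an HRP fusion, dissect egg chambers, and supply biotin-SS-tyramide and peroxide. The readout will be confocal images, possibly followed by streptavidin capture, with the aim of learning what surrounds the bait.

The customary reaction, 500 µM substrate for one minute, mostly marks basement membrane micrometres from these baits. Use this procedure instead.

1. Soak chambers in 10 µM substrate for 30 minutes. This reduction matters most, and 50 µM remains excessive for apical baits.
2. Give 1 mM hydrogen peroxide for one minute, then quench. Time also governs the pattern, so 500 µM for 15 seconds is an alternative.
3. Run controls lacking enzyme or substrate to reveal background. They can be blank despite misplaced label.
4. Image bait and biotin at full depth without saturation, so you can judge where most signal lies.
5. Retitrate for every new bait or preparation, because suitable doses differ.

Is success guaranteed? No. The correction works at confocal resolution for overexpressed membrane baits in this epithelium, whether the unresolved cause is radical diffusion or stray HRP. Its effects on protein yield and proteomic specificity aren't established. Accept a condition when most biotin coincides with bait, and otherwise go milder or search for stray enzyme.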